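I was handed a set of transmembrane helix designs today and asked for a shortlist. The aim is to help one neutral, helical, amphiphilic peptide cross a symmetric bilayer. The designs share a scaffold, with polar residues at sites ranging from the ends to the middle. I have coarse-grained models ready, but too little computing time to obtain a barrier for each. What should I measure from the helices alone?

Since depth varies, I need to measure how empty of lipid tails the core becomes. Polar residues at the midplane deplete tails without bringing water along, and that depletion lowers the barrier. Hydration peaks at intermediate depth, so relying on it, or on thinning, could cost me the strongest candidates.

First, I will run every design and a polyleucine reference in identical bilayers for at least a microsecond, with replicas. Anything that stops spanning the membrane is out.

Second, I will obtain T by averaging the number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the bilayer center vertically. Dry disruption is T(reference) − T(design), and it will drive my decision.

Third, I will obtain W by averaging water beads within 2.5 nm laterally and 2.0 nm vertically of the center. Wet disruption is W(design) − W(reference). For off-center residues, I will also split this by leaflet.

Fourth, I will plot both quantities against depth with replica errors, since the counts may be only a few percent apart. Greater tail loss wins, water separates similar designs, and unresolved cases go to the deeper residues. Being dry will never disqualify a central design.

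Finally, I must test the order, because it is an inference and other labs report mixed results. I will run free-energy calculations on the shortlist plus the wettest design. With just one crossing peptide, its transmembrane free energy relative to its adsorbed state offers a cheaper check. Any weighted blend of the two counts would need calibrating against my own barriers.

My report should note that neither count detects helix–peptide attraction, which matters if aromatic content or polar patch compactness changes. The cutoffs come from Martini 2 and need rechecking for other models or membranes. I cannot assume the order holds for charged, nonhelical or pore-forming peptides.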